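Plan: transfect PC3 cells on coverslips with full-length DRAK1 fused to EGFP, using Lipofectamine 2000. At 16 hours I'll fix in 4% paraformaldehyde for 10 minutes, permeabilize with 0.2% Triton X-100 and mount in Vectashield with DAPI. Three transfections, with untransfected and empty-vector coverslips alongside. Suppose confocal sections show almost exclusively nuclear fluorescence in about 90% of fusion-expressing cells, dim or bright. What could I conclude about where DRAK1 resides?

EGFP reports the position of whatever it is attached to. On its own it is about 27 kDa, has no nuclear localisation signal and diffuses through nuclear pores, so it normally fills both nucleus and cytoplasm, sometimes with the nucleus a little brighter. DRAK1 adds about 46 kDa, making a fusion of roughly 73 kDa, for which passive entry is slow.

Could the tag be responsible for the nuclear signal? It would have to drive import or retention strongly enough to nearly empty the cytoplasm, and EGFP does neither. Even EGFP cleaved from the fusion would give fluorescence throughout the cell. The empty-vector coverslips will show the tag's own distribution after identical processing, while the untransfected ones set the background. Fixing before adding Triton also keeps cytoplasmic protein largely in place.

The pattern is the same in dim and bright cells, which argues against accumulation caused by high expression, and confocal sections through the DAPI-stained region place the signal inside the nucleus.

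I could conclude that DRAK1, expressed as an EGFP fusion, is predominantly nuclear in PC3 cells under these conditions, and that the DRAK1 portion directs it there. I would report the percentage of cells with nuclear fluorescence for each of the three transfections, about 90% overall, and show representative dim and bright cells beside the empty-vector control.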